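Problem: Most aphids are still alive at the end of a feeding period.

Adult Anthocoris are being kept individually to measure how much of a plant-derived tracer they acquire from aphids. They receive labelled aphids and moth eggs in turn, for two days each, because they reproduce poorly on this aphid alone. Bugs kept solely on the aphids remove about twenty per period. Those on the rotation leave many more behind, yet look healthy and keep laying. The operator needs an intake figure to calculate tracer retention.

Assigning the rotated bugs half the intake of aphid-only bugs could overstate their tracer intake two- to threefold, making retention look falsely low.

Likely cause: The baseline was measured in undernourished animals. Bugs that get eggs every other period appear to bridge the intervening days on reserves, and take little inferior prey even when nothing else is present. Leftover aphids are therefore expected.

Remedy: Rebuild the intake estimate as follows.

1. Confirm the difference in food quality by comparing fecundity on each food alone. A wide gap makes this explanation more likely.

2. Predict aphids eaten per period as r × B, with B the aphid-only consumption and r the proportion that persists. Provisionally use 0.3 for a two-day rotation, or 0.1 if eggs remain in the dish. A baseline of twenty becomes six or two. Continue offering an excess, and rear enough for the full offering.

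3. Calculate relative intake as r × f, where f is the proportion of time with aphids. An even rotation gives about 15%. Treat this as relative tracer dose only if aphids are emptied to a similar degree in both groups.

4. Run controls with aphids only, eggs only, no prey, and eggs rotated with no prey. If empty periods support the bugs as well as aphid periods do, the aphids supply little nourishment. Split rotating replicates equally between the two starting phases.

5. Measure r over several pilot cycles. Supply identical aphid numbers, tally survivors at every transfer, and record bug deaths. Use bug-free dishes to correct for aphids that escape or die naturally. Then recalculate retention from measured intake.

Limits: The provisional values are not established across species, so the pilot takes precedence. Feeding should fall less with longer intervals, similarly nutritious foods, a preferred aphid or a predator that stores little. Keep the aphid-only group as the reference for maximum exposure.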